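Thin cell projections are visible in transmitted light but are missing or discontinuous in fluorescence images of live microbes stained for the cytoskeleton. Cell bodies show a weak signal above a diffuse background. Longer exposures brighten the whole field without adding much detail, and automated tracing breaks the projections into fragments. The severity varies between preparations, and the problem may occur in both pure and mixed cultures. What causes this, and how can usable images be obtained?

The likeliest cause is weak labelling against fluorescence from free dye and medium. Thin projections contain few filaments, and longer exposures amplify the background along with them.

1. Image unstained cells and cell free medium with and without dye. This separates autofluorescence from free dye. Use a less fluorescent medium for the former, and less dye or one gentle exchange for the latter.
2. Titrate dye over a tenfold range and compare 30 minutes with two hours. If labelling stays weak, switch probes, since uptake and binding vary among microbes. If your cells are Lokiarchaeum, which SiR-actin and FastAct_X barely stain, try the original FastAct at 1:1,000 for at least three hours, though it can slow projection growth. Standardise cell density and culture age, as debris and other cells can soak up dye.
3. Reduce haze and movement. Settle cells on coated glass and use short exposures on a spinning disk, or TIRF for projections touching the coverslip. A shallow stack recovers segments that leave the focal plane.
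4. Compare transmitted light images before and after. If projections bead or retract, reduce light, dye and pipetting.

If gaps persist, add a membrane stain. A continuous membrane with reproducibly patchy cytoskeletal signal may reflect real structure or limited probe access. For length measurements, trace the membrane or transmitted light channel, using background subtraction and a ridge filter, and check a subset by hand.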